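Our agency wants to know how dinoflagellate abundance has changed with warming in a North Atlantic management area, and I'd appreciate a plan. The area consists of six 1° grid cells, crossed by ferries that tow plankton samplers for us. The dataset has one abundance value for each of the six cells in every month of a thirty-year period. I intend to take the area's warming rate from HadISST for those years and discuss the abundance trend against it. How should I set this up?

Fit the area's warming rate from all six cells and use it as you intended. The model is temperature = month effect + a × (latitude − mean latitude) + b × (year − first year) + Normal error, and b is the rate to quote.

Ship-based records run into trouble when the cell-months visited have a different temperature trend from the region as a whole. That happens in open North Atlantic plankton sampling, where the visited locations can fail to warm although their province does. It may reflect routes moving into colder water or patchy coverage of warm and cool decades.

Your dataset contains every cell of the area in every month, once each. The HadISST values matching your samples are therefore exactly the values that make up the area's grid. Their slopes are identical by construction, whichever explanation holds elsewhere.

Go on to model dinoflagellate abundance with month, latitude and year, on a scale suited to your counts. Give the agency that trend and its 95% interval, interpreted against the warming rate for the management area.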